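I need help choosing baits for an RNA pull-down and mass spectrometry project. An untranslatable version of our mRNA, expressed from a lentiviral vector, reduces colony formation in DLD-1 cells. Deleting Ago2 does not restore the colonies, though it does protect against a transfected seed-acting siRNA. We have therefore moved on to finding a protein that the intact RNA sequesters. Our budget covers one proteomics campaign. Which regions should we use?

Most people would begin by tiling the RNA into baits, but that assumes you have excluded RNAi, and you have not. The same Ago2 knockout can resist a transfected siRNA and remain sensitive to expressed shRNAs. If small fragments cause your phenotype, the campaign could yield only irrelevant binders.

First, transduce parental and knockout cells with two or more proven seed-acting shRNAs and a scrambled control. Use vectors, selection and plating times comparable to the mRNA's, confirm expression, and normalize colony counts to each negative control within its genotype. Experience elsewhere is mixed, so run your siRNA in parallel to see whether the two formats disagree in DLD-1.

Second, let those controls guide the spending. If the knockout restores their colonies but not the mRNA's, you have evidence against RNAi and good reason to map the active region for baits. If the shRNAs still work, you know only that Ago2 is unnecessary here, and either mechanism remains possible.

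Third, if they do still work, additionally delete Ago1 and Ago3, rerun the controls, and quantify Ago4, which might keep silencing going. Drosha or Dicer knockouts are no shortcut, because fragments can load without those enzymes.

Fourth, try another line, where Ago2 loss may give rescue.

Fifth, isolate all four Argonautes with the TNRC6-derived T6B peptide from mRNA-expressing and empty-vector cells, and sequence their small RNAs. Calculate the share of all reads that are 18–25 nucleotides long and come from your transcript. Take positions 2–7 as the seeds and test the abundant species as siRNAs. If you have seed-toxicity scores, compare the endogenous RNAs that rise and fall too, treating any pattern as correlation.

If loaded fragments reproduce the colony loss, pursue them before ordering baits.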